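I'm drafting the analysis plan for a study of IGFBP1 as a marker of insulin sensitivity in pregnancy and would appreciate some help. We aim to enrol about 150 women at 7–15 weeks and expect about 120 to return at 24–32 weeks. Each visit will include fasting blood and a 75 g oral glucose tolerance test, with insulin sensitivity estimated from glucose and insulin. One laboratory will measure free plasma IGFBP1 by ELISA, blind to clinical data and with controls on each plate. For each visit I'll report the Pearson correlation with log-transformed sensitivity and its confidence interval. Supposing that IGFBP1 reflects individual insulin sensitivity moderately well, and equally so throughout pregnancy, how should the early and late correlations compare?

The two correlations should be positive and similar in size. If the true value is about 0.5, the 95% confidence intervals would be roughly 0.37–0.61 early and 0.35–0.62 late, the latter slightly wider because fewer women return.

IGFBP1 rises in early pregnancy and sensitivity falls later, but shifts in the averages between visits do not alter a correlation calculated within each visit. Sampling at different weeks within a window could matter if it accounted for much of the variation. However, women differ severalfold in both measures, while sensitivity drifts comparatively little within either window. The early rise in IGFBP1 mainly adds scatter. Even if it contributed a fifth of that visit's IGFBP1 variance, a correlation of 0.50 would fall only to about 0.45, well within your sampling error.

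Report both coefficients with their intervals as planned. For a formal comparison, bootstrap the difference by resampling women, since the visits share participants. A gap of around 0.1 in either direction would be unremarkable at these sample sizes.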